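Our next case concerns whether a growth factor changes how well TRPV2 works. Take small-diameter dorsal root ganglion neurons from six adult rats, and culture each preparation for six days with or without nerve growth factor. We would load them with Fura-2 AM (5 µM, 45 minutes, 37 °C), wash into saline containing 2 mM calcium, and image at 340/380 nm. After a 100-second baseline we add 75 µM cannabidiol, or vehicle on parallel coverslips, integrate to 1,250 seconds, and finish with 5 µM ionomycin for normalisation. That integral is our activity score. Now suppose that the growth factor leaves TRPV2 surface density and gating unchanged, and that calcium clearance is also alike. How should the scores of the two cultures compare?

The score measures cytosolic calcium from every source, so equal TRPV2 function gives equal scores only if the rest of the cannabidiol response is small or alike in both cultures. Cannabidiol also activates TRPA1 and TRPV1, and 75 µM is well above the concentrations needed. Both channels conduct calcium and are common in small-diameter sensory neurons, whereas TRPV2 is more prominent in medium and large ones.

That contribution is unlikely to cancel. Adult sensory neurons survive without nerve growth factor, but it sustains their TRPV1 expression, promotes the channel's delivery to the surface, and supports TRPA1 expression. After six days, deprived and supplemented cultures should differ substantially in these routes of calcium entry. Because they may carry much of the signal, even a moderate difference would shift the score. Desensitisation will limit their later contribution, but the early influx remains in the integral.

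Neither control removes this difference. Vehicle coverslips account for solvent effects and drift without engaging the channels, while ionomycin scales the response without identifying its source. A second possible difference is cell size, since growth factor can enlarge the soma and reduce its surface-to-volume ratio. However, a 10% increase in diameter would reduce influx per unit volume by only roughly 10%, probably too little to offset the change in channel expression.

The cultures given nerve growth factor should therefore score higher despite unchanged TRPV2, by an amount that cannot be predicted from these details. Reading this as enhanced TRPV2 function would be a mistake. The comparison should be run with TRPV1 and TRPA1 both blocked, with blockade verified using capsaicin and allyl isothiocyanate on parallel coverslips. The part of the remaining response that disappears on TRPV2 knockdown is the quantity expected to match between cultures.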